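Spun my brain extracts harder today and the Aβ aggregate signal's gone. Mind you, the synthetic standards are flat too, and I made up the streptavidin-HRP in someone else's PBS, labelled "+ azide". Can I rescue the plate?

Possibly, provided you haven't added acid stop solution. Azide inhibits HRP and is the likely culprit, since a harder spin of the extracts can't flatten the synthetic standards.

If the plate is unstopped and still wet, try this:

1. Wash five or six times with azide-free wash buffer.
2. Add fresh streptavidin-HRP, diluted from stock in azide-free buffer, for 30 to 60 minutes at your usual concentration.
3. Wash again, add fresh TMB and allow up to 30 minutes in the dark, watching the top standards.

Recovery may be partial, because the first conjugate will already occupy much of the biotin. If the curve returns, treat the results as provisional and repeat anything that matters. If the plate has been stopped or has dried out, start a new one, as the antibody complexes are unlikely to have survived reliably.

Before using more sample, add a little of the suspect conjugate dilution and a fresh azide-free dilution to separate wells of TMB. The fresh one should turn blue quickly. If only the old one is weak or blank, you've confirmed the cause. If both fail, suspect the conjugate stock or TMB. If both turn blue, azide isn't fully excluded, since the TMB dilutes it, but check for a missed or wrong capture or detection antibody and run a strip of standards with fresh reagents.

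This plate tells you nothing yet about the spin. Harder centrifugation really can pellet larger Aβ aggregates, so you may have a second effect hidden behind the first. On the repeat, split one homogenate between the old and new speeds and run both supernatants side by side with your standards. If the standards recover but the hard-spun sample stays low, go back to the original spin for comparability with earlier data.

Keep today's pellets, because resuspending and assaying them could show where the signal went, and discard any wash buffer or diluent made with that PBS.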